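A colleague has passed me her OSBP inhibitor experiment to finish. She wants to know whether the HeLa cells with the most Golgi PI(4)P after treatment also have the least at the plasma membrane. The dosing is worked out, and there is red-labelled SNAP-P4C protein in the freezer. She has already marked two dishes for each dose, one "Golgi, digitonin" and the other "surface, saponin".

Her question needs two numbers from each cell, and separate dishes cannot supply them. With an antibody I would be stuck with that arrangement. Purified P4C, however, stains Golgi, plasma membrane and endosomes side by side in saponin, so I can relabel the dishes as replicates.

Nobody has established why it behaves differently, so I won't improvise. Cells get 4% paraformaldehyde/0.2% glutaraldehyde, added at 37°C, for 20 minutes on the bench, then two rinses and 20 minutes in 50 mM ammonium chloride. They move to ice for a wash in pH 7.2 buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂), followed by 45–60 minutes with 0.5% saponin, 5% BSA and 500 nM probe added. Three cold washes precede 2% paraformaldehyde, for 10 minutes cold and 10 at room temperature. Then I quench, rinse and mount.

I need three markers, so that endosomes stay out of my other masks. I will plot background-corrected Golgi against surface means, cell by cell. As the evidence is mostly descriptive, I also want to see PI4KIIIβ-IN-10 dim the Golgi and GSK-A1 dim the surface, each at 100 nM for 30 minutes.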